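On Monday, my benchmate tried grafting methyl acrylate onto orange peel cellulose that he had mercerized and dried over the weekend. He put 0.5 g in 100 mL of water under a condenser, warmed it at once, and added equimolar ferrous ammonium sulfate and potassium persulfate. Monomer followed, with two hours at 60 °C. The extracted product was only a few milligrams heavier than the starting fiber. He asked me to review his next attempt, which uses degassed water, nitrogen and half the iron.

Putting this failure down to oxygen or radical scavenging by iron would miss the likeliest cause, which is that the cellulose never reswelled. Weekend drying probably shut the pores that give access to grafting sites. Nitrogen is unlikely to help under a condenser, and halving the iron may reduce grafting.

I advised changing just one thing. He should give his 0.5 g a full 24 hours of slow stirring in the 100 mL of water at room temperature, and then react it without draining. Working in the hood, he should keep the equimolar initiator, allow it 10–15 minutes at 40 °C, feed in distilled monomer slowly to 0.24 mol/L, and heat as before. A water wash, a 72-hour acetone Soxhlet extraction and drying give the final mass. Grafting is then 100 × (final − initial) / initial, using dry masses.

The mass may come close to doubling, though that expectation is poorly replicated, so he should repeat both soaked and unsoaked runs. If both stay low, temperature, persulfate and reaction time come before nitrogen.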